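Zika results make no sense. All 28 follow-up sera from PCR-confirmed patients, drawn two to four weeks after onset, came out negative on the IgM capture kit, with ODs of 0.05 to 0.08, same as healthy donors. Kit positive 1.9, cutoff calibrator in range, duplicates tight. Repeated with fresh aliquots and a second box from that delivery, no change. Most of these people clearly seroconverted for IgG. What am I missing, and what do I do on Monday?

My best bet is failed antigen or detection antibody, which a second box from the same delivery doesn't exclude. Some kits use biotinylated IgM as the positive and calibrator. This binds the plate and streptavidin conjugate directly, so both pass even when no patient serum can give a signal. Ask the manufacturer whether yours work this way.

Next is sample preparation. Kit controls are often ready to use, so they pass despite a wrong dilution, diluent or pretreatment. Check your worksheet against the current insert, especially for double dilution or an absorbent that removes IgM. Third is poor assay sensitivity. Previous dengue can blunt Zika IgM, particularly in NS1-based tests, though 28 flat negatives would be extreme.

On Monday, hold all negatives from this delivery and flag any already reported. Run six patient sera, two negatives and an independently confirmed Zika IgM-positive serum, prepared both your usual way and by a colleague working strictly from the insert with fresh diluent. Also run the kit positive with and without antigen and detection antibody, since persisting signal means it bypasses them. Include a different lot if you can borrow one, and send the six for a reference MAC-ELISA.

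If the fresh preparation restores signal, correct your procedure. If only the other lot works, quarantine the delivery, request replacement and retest. If only the reference lab detects your patients' IgM, change kits. If it also finds nothing while the independent positive works, review the sera's heating and storage history, and consider prior dengue. Neutralisation testing on paired sera can help then, although it too can cross-react. The PCR diagnoses stand either way.

From now on, accept negatives only when an independent Zika IgM serum, preferably a weak one, reads positive in the same run.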